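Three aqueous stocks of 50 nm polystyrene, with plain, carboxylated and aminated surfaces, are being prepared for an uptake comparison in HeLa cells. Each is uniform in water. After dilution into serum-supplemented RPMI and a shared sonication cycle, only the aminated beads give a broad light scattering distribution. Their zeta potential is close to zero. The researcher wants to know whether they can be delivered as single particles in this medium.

The measured size reflects the stock, the medium and the handling. Uniform stocks eliminate the first cause, but the other two changed together. Low charge cannot distinguish them, because nearly neutral aminated beads can initially stay single. Neither can the other beads, because sonication can aggregate aminated ones selectively.

Therefore, vary handling alone. Halve a fresh dilution, vortex one half, sonicate the other, and size both immediately against blank medium. If only sonication broadens the distribution, dose with freshly vortexed beads. Evidence across conditions is sparse, so retest whenever yours change.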